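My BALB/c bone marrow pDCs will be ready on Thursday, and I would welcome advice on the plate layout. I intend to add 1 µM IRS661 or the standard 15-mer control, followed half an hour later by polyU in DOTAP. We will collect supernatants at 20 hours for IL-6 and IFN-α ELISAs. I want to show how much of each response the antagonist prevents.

That 15-mer can make mouse pDCs secrete both cytokines without agonist, and can increase polyU-driven IL-6 while leaving polyU-driven IFN-α almost unchanged. You could therefore overestimate inhibition. Replace it with a fully phosphorothioated IRS661 scramble at 1 µM, avoiding the inhibitory motif, CpGs and guanine runs. Evidence on either control is thin, so plate vehicle, scramble and IRS661 against medium, DOTAP alone and polyU in DOTAP. Run both ELISAs on everything. Trust the scramble only if it stays at baseline without polyU and matches vehicle with it.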